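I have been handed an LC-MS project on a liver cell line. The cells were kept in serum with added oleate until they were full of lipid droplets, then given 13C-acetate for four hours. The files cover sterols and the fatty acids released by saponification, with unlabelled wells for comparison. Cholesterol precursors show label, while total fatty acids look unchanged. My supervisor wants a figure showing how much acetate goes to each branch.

The natural first move is to plot enrichment side by side and give sterols all the credit. But enrichment is tracer carbon divided by pool carbon, and these cells are packed with imported fat. I cannot assume that this large pool receives more acetate. With equal incorporation, a tenfold larger pool shows a tenth of the excess, which could be lost in the scatter around natural 13C. Using LC-MS does not change that arithmetic.

First I need each pool's carbon content and an independent estimate of incorporation, perhaps from a pilot. If their ratio approaches the scatter among unlabelled wells, I will switch to 14C, which has almost no natural background.

I will feed [1-14C]acetate for the same four hours, matching total acetate and keeping the other nutrients constant. I will count a sample of medium to get dpm per nmol of total acetate, and count cells in spare wells.

Next I will extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour. I will separate methyl esters from sterols by thin-layer chromatography and count both bands. Each band's dpm, divided by the medium's dpm per nmol, by hours and by cell number, gives the value for my figure. It represents retained acetate label, so it misses other precursors and carbon lost on the way.

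The 13C wells still tell me which sterols are made, so I will plot each separately. Labelled precursors confirm uptake. Liver cells make cholesterol, so my imported, unlabelled control will be linoleate.

I will mark fatty acid enrichment as below detection. The detection limit times pool carbon gives only an upper bound to compare with the counts. Dilution remains my hypothesis, and labelling for longer without oleate in delipidated serum would help test it, although that may also change synthesis.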